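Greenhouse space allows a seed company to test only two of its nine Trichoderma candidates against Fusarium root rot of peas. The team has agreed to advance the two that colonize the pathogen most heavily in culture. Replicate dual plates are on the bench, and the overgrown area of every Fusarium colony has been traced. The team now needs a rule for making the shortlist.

The Trichoderma in a colony equals visible area × amount per unit area, plus whatever has invaded underneath. Tracing supplies only the area, so it can misrank candidates.

All this growth contains DNA. Therefore, homogenize the complete Fusarium colony, overgrowth and lowest layer included, and extract a mass fraction f. Absolute qPCR with known standards and Trichoderma-specific primers for a single-copy locus finds N copies in a reaction holding a fraction v of that extract, allowing for dilution. Since N = total × f × v, the total is N/(fv). Advance the two highest mean log10 totals, and let the greenhouse test disease control.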